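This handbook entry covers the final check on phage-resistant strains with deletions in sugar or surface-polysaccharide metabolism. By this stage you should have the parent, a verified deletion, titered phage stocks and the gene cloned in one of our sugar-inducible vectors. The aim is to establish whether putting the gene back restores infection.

Most people first compare the complemented strain with and without inducer. That can mislead, because the sugar itself may restore infection.

1. Make an empty-vector version of the mutant. Only a strain lacking the gene can show what the sugar does alone. Pathway maps miss unknown routes, and bulk assays can miss traces of receptor.
2. Plate it with the parent and complemented mutant, each with and without inducer, so that every comparison has a matched medium.
3. Titer every phage, since responses vary. Divide each titer by the parent's titer on that medium.
4. Score the induced empty-vector mutant first, and credit the gene only with sensitivity beyond that baseline. If the two mutant strains are equally sensitive, use a native promoter or non-sugar inducer, because this test cannot decide.
5. Accept uninduced rescue if the empty vector gives none, because promoters leak.
6. Try galactose and other sugars on the plain mutant, including any glucose used for repression, because resistance may depend on the medium.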